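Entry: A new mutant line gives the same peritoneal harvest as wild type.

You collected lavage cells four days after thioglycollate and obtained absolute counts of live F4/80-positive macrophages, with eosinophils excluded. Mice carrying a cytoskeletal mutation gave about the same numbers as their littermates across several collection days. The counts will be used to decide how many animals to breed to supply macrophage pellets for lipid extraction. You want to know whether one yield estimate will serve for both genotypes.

Use the counts as they stand. Matching late harvests become misleading when someone takes them as evidence of normal migration. A motility defect might slow both recruitment and clearance while leaving the total intact. A claim about movement would therefore call for a four-hour lipopolysaccharide-versus-vehicle exit test on day 4 and a transwell assay.

Your breeding calculation depends only on how many cells can be recovered, and you have measured that directly. Whatever rates produced the harvest, the number available for a pellet is the same. Additional migration experiments would consume animals without improving the estimate.

Plot the yield per mouse for each genotype, and check that the spread, viability, and purity are comparable. Divide the number of macrophages required by a conservative per-mouse yield, allowing for losses during purification, and round up. Make sure this also provides enough independent mice for the lipid comparison. Keep age, sex, thioglycollate batch, and harvest day consistent with your earlier collections. In your records, describe the finding as similar day-4 macrophage yield.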